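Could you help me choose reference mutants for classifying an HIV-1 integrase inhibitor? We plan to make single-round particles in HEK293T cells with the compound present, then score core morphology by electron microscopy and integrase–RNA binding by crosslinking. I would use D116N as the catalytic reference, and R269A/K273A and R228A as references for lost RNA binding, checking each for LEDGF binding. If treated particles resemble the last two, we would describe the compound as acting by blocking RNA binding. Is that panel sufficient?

The natural first move is to confirm RNA loss, check LEDGF and name the compound's mechanism after the mutant it resembles. But R269A/K273A and R228A also lose the host protein INI1. In the isolated C-terminal domain that loss roughly matches the loss of TAR binding, and both full-length mutants lose INI1 binding in cells. Whether this reflects shared contacts or a disturbed fold, resemblance to them cannot single out RNA. Nor does LEDGF vouch for INI1: W235E retains the first and loses nearly all binding to the second.

Build the panel this way.

1. Keep D116N for catalysis. Add W235F, which retains both TAR and INI1 binding, and W235E, which loses both.

2. Most importantly, run triplicate INI1 pull-downs on every full-length reference beside wild type, W235F and W235E. Use equal, subsaturating inputs so that excess protein cannot hide weak binding. Include D116N, because INI1 also binds the core domain.

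3. When a candidate binds near wild type and W235E fails, immunoblot its particles to confirm INI1 incorporation. Expect R228A and W235E particles to be malformed and to lack detectable INI1.

4. Compare the isolated domain's TAR and INI1 binding in parallel Alpha proximity assays. Choose INI1 183–304, as 183–265 binds poorly. Keep NaCl at 100 mM, as 500 mM weakens TAR binding while leaving INI1 binding intact.

5. Look for a reference that loses RNA and keeps INI1, but do not let your schedule depend on finding one. K264A/K266A is no ready substitute. It loses both in the isolated domain, although the balance inside particles is less clear.

6. Test the compound's own effect on both interactions with wild-type integrase.

Label your two proposed RNA references "impaired in RNA and INI1 binding." If the compound matches them, classify it as phenocopying C-terminal domain mutants, and let direct evidence on the compound decide any narrower assignment.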